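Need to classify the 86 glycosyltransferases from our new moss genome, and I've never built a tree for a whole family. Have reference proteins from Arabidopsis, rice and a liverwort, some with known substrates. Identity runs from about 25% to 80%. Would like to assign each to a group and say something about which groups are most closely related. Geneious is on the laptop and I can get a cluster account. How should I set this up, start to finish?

Build a maximum likelihood protein tree, but first check that these are one family, because glycosyltransferases from different CAZy families cannot sensibly be aligned together. Run everything through dbCAN and make a separate tree for each family you find.

Keep one isoform per gene, repair or set aside truncated models, and label references with their published group and substrate. Align with MAFFT L-INS-i (--localpair --maxiterate 1000), then check in Geneious that conserved motifs line up, such as the PSPG box if these are UGTs. Trim lightly with trimAl (-gt 0.2).

Run IQ-TREE with -m MFP -B 1000 -alrt 1000 -T AUTO. A few hundred proteins should finish overnight on the laptop, so the cluster is optional. Repeat without trimming to see which branches hold. View the result in iTOL, rooting on a related subfamily if it aligns well, or otherwise at the midpoint for display only.

Assign a protein to a group when it shares a clade with that group's references at ultrafast bootstrap of at least 95 and SH-aLRT of at least 80. Expect some moss clades outside the flowering plant groups. Adding Physcomitrium, Selaginella and a fern helps place them.

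Relationships between groups need more than these thresholds. Where deep branches are short, fast-evolving groups can attract each other, leaving slow ones joined by ancestral similarity, even with high support. Using one slow member per group, count unique substitutions at otherwise invariant columns. If the slowest or fastest groups pair up, that may still be real, but seek shared introns or indels before claiming it. Accept that deep branches may stay unresolved. Treat substrates as tentative, since close relatives often differ.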